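Feeding a fatty acid to lipid-deficient worms is meant to show whether it prevents their developmental arrest. I read that the free acid, mixed into food just before plating, can fail where its methyl ester works, possibly because the ester crosses membranes better. A useful lipid then looks irrelevant.

Staining tadpole tails for RNA has a similar weakness. The notochord, a stiff internal rod, admits reagents when freshly cut but hardly at all once healed, so a gene seems to switch off. In both cases, an apparent biological "no" may only be a failed delivery.

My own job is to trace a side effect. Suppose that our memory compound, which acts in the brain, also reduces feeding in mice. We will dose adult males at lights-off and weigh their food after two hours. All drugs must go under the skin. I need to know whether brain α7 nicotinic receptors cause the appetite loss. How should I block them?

I too would be trusting a negative from something applied outside a barrier, and whatever stays outside leaves its target looking indifferent. My blocker is the lipid or stain, and the blood-brain barrier is the healed wound. If the mice still ate less, I might wrongly clear α7 and send the chemists after another target. I can't cut my barrier open like a tail, so I should change molecules, as with the worms.

The customary blocker, methyllycaconitine (MLA), may occupy only about 16% of mouse brain α7 receptors at 10 mg/kg, which makes failure to block inconclusive. Labs report mixed results with it, so I will choose by measured occupancy. I'll start with NS-6740, which can reach about 98% at 10 mg/kg, and check forebrain radioligand binding in four separate mice per dose on our schedule. Before interpreting food intake, I'll confirm that it blocks a known α7 agonist and leaves feeding unchanged by itself.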